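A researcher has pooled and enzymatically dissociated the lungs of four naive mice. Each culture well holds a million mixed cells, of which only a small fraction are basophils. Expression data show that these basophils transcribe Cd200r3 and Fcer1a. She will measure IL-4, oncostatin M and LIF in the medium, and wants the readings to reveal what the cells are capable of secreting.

Each reading equals spontaneous release plus triggered release, minus losses. Subtracting isotype therefore reveals capacity only when the trigger works, which transcripts cannot guarantee. In lung digests at 1 µg/mL, anti-CD200R3 (Ba13) can contribute nothing detectable, whereas anti-FcεRIα (MAR-1) triggers all three cytokines unprimed. Hence, choose MAR-1 at that dose.

Spontaneous release accumulates, and the LIF difference vanishes by 24 hours. Hence, measure at 3 hours.

Because laboratories' findings conflict, verify the premise by testing each antibody against its isotype in your own digest.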